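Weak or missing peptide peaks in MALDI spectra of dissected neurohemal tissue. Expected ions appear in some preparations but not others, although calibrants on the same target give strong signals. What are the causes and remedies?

The likeliest cause is variable sample preparation, since good calibrants largely clear the instrument.

1. Salts and hemolymph suppress ionization. Rinse tissue for a few seconds in water, remove excess liquid, and wash dried spots briefly with cold 0.1% TFA.
2. The piece may lack release sites or be too thick. Dissect by landmarks and use small, fat-free pieces. Losing a fragile region, such as the bars of crab pericardial organs, can remove one peptide while widespread ones stay strong, so locate yours by immunostaining and check that region is included.
3. Excess matrix dilutes peptides. Apply about 0.1 to 0.3 µl of CHCA in 50% acetonitrile with 0.1% TFA, and search around the tissue edge.
4. Slow dissection allows release and degradation, so work quickly in cold saline.

Spike a failed spot with standard peptide. A weak standard indicates suppression or poor crystals, while a strong one indicates missing peptide. If problems persist, pool several organs in acidified methanol, dry, and desalt on a C18 tip.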